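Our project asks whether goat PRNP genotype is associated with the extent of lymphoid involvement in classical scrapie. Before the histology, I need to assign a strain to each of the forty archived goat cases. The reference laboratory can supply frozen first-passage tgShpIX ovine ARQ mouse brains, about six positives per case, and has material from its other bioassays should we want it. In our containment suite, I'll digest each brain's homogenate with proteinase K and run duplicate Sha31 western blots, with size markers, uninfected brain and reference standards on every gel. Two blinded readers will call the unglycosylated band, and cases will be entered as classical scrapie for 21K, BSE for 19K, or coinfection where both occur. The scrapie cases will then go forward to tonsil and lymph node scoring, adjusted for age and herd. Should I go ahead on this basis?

The blots should measure band size reliably. Standards on each gel cover migration differences, uninfected brain checks digestion, and duplicates with blinded readers limit miscalls. Six mice per case also give me some view of variation. My doubt is about what a correctly read 19K band means.

BSE gives that band, but so does CH1641-like scrapie. A natural scrapie isolate can also contain a minor 19K component that becomes prominent in ovine PrP mice, so 19K and 21K could appear together, or in different mice, without the goat ever having had BSE. Sha31 detects the protease-resistant core in all these cases, and repeating the blot would simply repeat the ambiguity. An N-terminal antibody such as P4 would not settle it, because both BSE and CH1641-like material largely lose that epitope. Given how rare goat BSE is, I think scrapie is the likelier source of any 19K signal, though I can't predict how many cases will show it.

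This could reach the main result. If the emergence of 19K depends on goat genotype or herd, my rule would remove true scrapie cases selectively, shrinking a set of only forty and potentially distorting the association with lymphoid spread. Adjusting for age and herd would not restore them. The laboratory's other bioassays offer a way out, since BSE tends to retain its characteristic profile across hosts, whereas these scrapie components behave differently.

I'll run the blots but record 21K, 19K or mixed as descriptive patterns, with the 21K cases going forward. For any case showing 19K, I'll request the laboratory's other bioassay material and transmission records, ideally from bovine PrP and wild-type mice, and compare glycoforms, attack rates and incubation periods with its BSE references. Only cases that behave like BSE there will be labelled BSE or coinfection and excluded.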